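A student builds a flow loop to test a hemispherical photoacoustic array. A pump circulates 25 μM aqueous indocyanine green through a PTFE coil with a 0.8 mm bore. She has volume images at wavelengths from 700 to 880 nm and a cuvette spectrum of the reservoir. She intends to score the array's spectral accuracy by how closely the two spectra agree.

**1. Why might an accurate array score badly?**

Wall area per volume is 4/diameter, so the coil offers about twelve times as much as a 1 cm cuvette. The dye collects on PTFE and probably aggregates. Its peak can move from 780 to roughly 800 nm, with the two bands becoming more alike in height. The size under flow is uncertain and must be measured.

**2. What should she examine before extracting spectra?**

She should view slices perpendicular to the tubing, after scanning it beside identical, similarly lit lines of water, copper sulfate and nickel sulfate. The salts should match the dye's peak absorbance. A ring unique to the dye signals adsorption. Rings in the salts as well suggest a bandwidth or reconstruction problem.

**3. How can she score the array fairly?**

She should take background-subtracted means S over lumen and wall, measure both salts' cuvette absorbances A, and compute S(λ) × A_copper(λ) / S_copper(λ). Nickel's agreement with its cuvette curve is the independent test. If nickel passes, a remaining dye mismatch directs attention to the dye and coil.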